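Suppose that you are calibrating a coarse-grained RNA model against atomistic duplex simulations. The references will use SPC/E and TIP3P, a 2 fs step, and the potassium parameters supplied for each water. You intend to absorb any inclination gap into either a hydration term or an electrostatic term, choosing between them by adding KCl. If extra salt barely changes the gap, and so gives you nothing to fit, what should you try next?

Notice that the references contain different versions of an ingredient, while the proposed test varies only its amount. A response can level off with amount and still depend on which version is present. A flat response therefore cannot clear that ingredient.

For the duplex, inclination levels off as counterions approach neutralization, yet remains sensitive to their parameters, and excess salt can raise it modestly in both waters without closing the gap. Falling back on the hydration term would probably make that term too strong, building an ion effect into the wrong part of your model.

SPC/E gives the more inclined helix chiefly because its usual K⁺ binds more in the major groove and at phosphates, even at equal salt concentration. Since this rests on few simulations, test it before fitting. Replace the salt series with four runs that pair each water with each ion set, at fixed box size and ion numbers. Omit two base pairs at each end when averaging inclination, and count cations inside the first distance minimum, near 3.5 Å. In each water, take the inclination with SPC/E ions minus that with TIP3P ions, subtract the average of these two differences from the original SPC/E-minus-TIP3P gap, and assign only the remainder to water.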